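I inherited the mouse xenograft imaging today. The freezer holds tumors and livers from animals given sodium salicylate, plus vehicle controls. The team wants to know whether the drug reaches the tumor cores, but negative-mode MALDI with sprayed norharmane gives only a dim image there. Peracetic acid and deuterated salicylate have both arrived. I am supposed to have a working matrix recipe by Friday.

My main decision is how far apart to space the peracetic acid levels. Covering orders of magnitude feels thorough, but the whole rise and fall fits between 1 mM, which achieves little, and 10 mM, which loses to plain matrix. Fourfold jumps could land on either side of the good region near 5 mM. I'll use 2, 3.5, 5 and 7 mM alongside a zero. I won't simply adopt 5 mM, because support for it is thin and the true maximum hasn't been located.

First I need test sections. Vehicle tumor and vehicle liver will each get equal droplets of 1 mM salicylate, dried before coating, with three replicates per level. Glass would save tissue, but it would give me different crystals.

The base solution will be norharmane at 10 mg/mL in 70% acetonitrile and 0.1% trifluoroacetic acid. I'll hold the sprayer at 70 °C, 0.1 mL/min, 1000 mm/min and 2 mm spacing for 20 passes.

For each tissue, I'll average m/z 137.02 over the droplets and divide by the zero's average. I'll also see whether the background at 154.97 and 248.96 weakens. The deuterated standard can wait, since a ratio of two equally boosted ions would look flat.

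Then I'll take the coated sections to the polarizing microscope. The best signal should go with the smallest, most uniform crystals, and coarse patches would suggest that I've added too much. My pick needs both a fine coat and a gain bigger than the spread among replicates. A draw goes to the weaker solution.

Before handing over, I'll look for delocalization in dosed sections, verify the 137.02 to 93.03 transition and make sure unspotted vehicle tissue is blank. I'll watch ordinary spectra for rising 93.03 as a sign of breakdown. After that, the deuterated standard can join the spray, with separate calibrations for tumor and liver.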